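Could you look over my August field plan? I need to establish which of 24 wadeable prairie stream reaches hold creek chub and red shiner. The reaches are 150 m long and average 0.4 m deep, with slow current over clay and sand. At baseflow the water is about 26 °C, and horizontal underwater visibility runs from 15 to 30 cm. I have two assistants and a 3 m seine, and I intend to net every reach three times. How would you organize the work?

Your visibility of 15 to 30 cm settles the choice of gear, and you should seine as planned. A small seine can be the poorer option for minnows when visibility is around 1 m or better, because a snorkeler can then identify fish that the net misses. In your streams, an observer could barely see a fish at the end of a forearm, so capture is appropriate.

Haul through all the wadeable habitat in each reach, keeping effort consistent between visits. Identify the catch in hand and record each species as detected or undetected on each date. Measure clarity, depth, velocity and temperature every time, and complete all three rounds within the baseflow season.

An empty net still does not prove absence. Fit an occupancy model with detection depending on species and your habitat measurements. With per-visit detection p, three independent visits miss an occupied reach with probability (1 − p)^3. If p were 0.4, that would be about 22%. Look at the uncertainty intervals, and schedule another round if either species could easily have been overlooked.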